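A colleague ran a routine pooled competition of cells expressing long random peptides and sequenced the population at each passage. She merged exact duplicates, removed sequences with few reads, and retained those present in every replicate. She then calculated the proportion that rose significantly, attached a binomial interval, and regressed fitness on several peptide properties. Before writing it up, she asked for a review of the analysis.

Reported as it stands, the proportion could be too high or too low, the interval too narrow, and the regression largely a description of one ancestral peptide. Merging exact duplicates leaves behind relatives that differ at just one or two residues. These arise while a library is built or grown, and they can be both well covered and present in every replicate. A lone family can reach about a fifth of a dataset, though there is too little evidence to call that typical.

She should therefore measure Hamming distances between all pairs, or edit distances for unequal lengths. Long random peptides mismatch at roughly 94% of their randomized positions, so close pairs indicate shared origin. Single-linkage clustering, with a threshold inside a range that leaves membership unchanged, will identify the families.

If all are singletons, her analysis stands. Otherwise, she should select the member with the greatest 1/SE² from each, and recalculate the proportion and interval from that set. The regression needs a random effect for family and a confirming fit on the selected members. Her report should give the numbers of both sequences and families.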